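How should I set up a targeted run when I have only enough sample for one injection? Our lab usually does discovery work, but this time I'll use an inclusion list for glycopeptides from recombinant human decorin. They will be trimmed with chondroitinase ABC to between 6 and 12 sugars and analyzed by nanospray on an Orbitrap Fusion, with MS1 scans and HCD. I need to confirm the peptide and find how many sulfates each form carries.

**Best answer:** Each precursor is weighed first and fragmented afterward. In positive mode on your setup, these glycopeptides lose only limited sulfate in the source, then lose it extensively during HCD. Counting from fragments would therefore come out low.

Use your injection in positive mode, listing forms 79.9568 Da apart. Confirm the peptide from HCD. Take the sulfate count from the composition matching the precursor within 10 ppm, subtracting any phosphate (look for a fragment at bare peptide plus 212.0086 Da). Until you have checked source loss on your instrument, report each count as "at least" that number.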